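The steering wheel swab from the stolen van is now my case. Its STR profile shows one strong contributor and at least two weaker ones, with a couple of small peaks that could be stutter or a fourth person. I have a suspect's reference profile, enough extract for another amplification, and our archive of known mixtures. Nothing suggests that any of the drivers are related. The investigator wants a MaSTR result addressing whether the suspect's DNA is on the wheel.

Above all, I must take the Overall LR as my reported figure. It has been labelled "sub-sub-source", but its calculation addresses whether he contributed at all. With four unknown contributors, it is (P₁ + P₂ + P₃ + P₄)/4, where each P is the product of his locus LRs with him held in that position. With three, I average three products.

The Simple LR carries the more inviting label, "sub-source", yet combines loci without tracking position. It probably rewards him for resembling one weak component here and another there. For a minor contributor it can be orders of magnitude higher. If those small peaks are stutter and I model four people, I should expect it to exceed 1 even for a man who never touched the van. His Overall LR should stay below or near 1.

First, I will verify both definitions in our installation and write "Overall LR" into the report template.

Second, I will take comparable archived mixtures and collect both LRs for donors and non-donors at the real count, one below and one above. The evidence behind this concern comes from a narrow set of conditions, without relatives, and gives me no error rate.

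Third, I will put many simulated non-contributors through each model. Roughly 1/x at most should reach x, and I will look into any persistent tendency to exceed 1.

Fourth, I will run the wheel as three and as four people and disclose any change of conclusion. Three could wrongly exclude a real minor donor. An unnecessary fourth could shift a true minor's Overall LR by a couple of orders of magnitude either way, sometimes more. The strong donor holding steady will not settle the count.

Finally, I will rerun the analyses, expecting agreement within about a factor of ten, and amplify the remaining extract. Different dropout can change a trace donor's result enormously.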